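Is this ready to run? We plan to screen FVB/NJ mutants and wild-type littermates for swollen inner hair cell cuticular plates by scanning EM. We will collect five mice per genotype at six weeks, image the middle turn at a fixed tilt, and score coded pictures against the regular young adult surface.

Scoring by profile goes wrong when the specimen holds something else with the same profile, so that is what I checked. In virus-infected bacterial cultures, for instance, clumps with no matrix get counted as biofilm because both appear as dark patches.

The known mimic in your strain is the normal older plate. It can enlarge and carry a small knob by about four months, even in mice that hear well. At that age, telling it from pathological swelling calls for equally old controls and a view beneath the surface.

Your mice will be six weeks old, within the one-to-two-month window when wild-type plates look regular. The young adult standard therefore describes the very animals you are studying, and age-related bulges won't be there to inflate the count. Run the screen as written, and report swollen plates as a fraction of cells examined.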